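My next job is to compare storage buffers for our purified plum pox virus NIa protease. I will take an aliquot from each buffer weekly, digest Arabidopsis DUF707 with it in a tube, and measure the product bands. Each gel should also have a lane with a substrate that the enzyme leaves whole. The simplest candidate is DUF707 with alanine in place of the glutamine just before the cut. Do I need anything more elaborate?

I would need more if this were EML2 in leaves, which still gets cut after the same P1 change. There I would try alanine at P2 as well and look again for fragments. But my substrate is DUF707, my enzyme is plum pox protease, and the reaction is in vitro. The single change blocks cleavage in exactly that combination, so a second substitution would gain me nothing. I will make the P1 mutant, load it beside the wild-type digest as usual, and get on with comparing buffers.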